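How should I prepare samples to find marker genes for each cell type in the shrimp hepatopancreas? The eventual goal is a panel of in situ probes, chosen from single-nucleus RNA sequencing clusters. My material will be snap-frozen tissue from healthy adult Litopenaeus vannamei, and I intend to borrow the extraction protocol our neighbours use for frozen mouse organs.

Your markers depend on intact nuclei, so leave out any detergent in that protocol. In bench experience, Tween-20 preparations of this tissue are unusably degraded, though handling or digestive enzymes might be responsible. Detergent-free mincing gives smooth, round nuclei.

Thaw the tissue directly in ice-cold salt buffer with BSA, mince for one minute, pipette for another, and strain through 40 and then 20 µm. Wash cold and inspect with trypan blue. Even attractive nuclei can yield a failed library, so keep spare tissue and sequence a small pilot before committing anything irreplaceable.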